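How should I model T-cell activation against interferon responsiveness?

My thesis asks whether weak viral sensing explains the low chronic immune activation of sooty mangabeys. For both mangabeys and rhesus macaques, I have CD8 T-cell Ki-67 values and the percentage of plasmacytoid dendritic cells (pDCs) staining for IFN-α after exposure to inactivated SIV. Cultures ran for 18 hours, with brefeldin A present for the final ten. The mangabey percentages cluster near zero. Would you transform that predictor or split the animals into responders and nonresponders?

Remeasure the predictor before doing either. Your cells secreted freely for eight hours, and staining cannot see what has already left. SIV induces IFN-α strongly by hour 2 in both species, but mangabey expression then subsides while rhesus expression stays high. Your percentages may largely reflect how long the response lasts, and no transformation will recover the missed responders.

1. Isolate mononuclear cells as soon as blood is drawn, keeping handling times equal. Mangabey pDCs may lose much of their responsiveness within a few hours.
2. Suspend at 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes.
3. Stimulate with 3 µg/mL inactivated SIV. Use unstimulated and microvesicle wells as negatives and 10 µM CL097 as the positive.
4. **Put in 10 µg/mL brefeldin A at hour 2 for every animal.** This is the essential change. Earlier addition has not been validated.
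5. Collect at hour 18. Gate live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells and record the IFN-α-positive percentage.
6. Look for background under 2% and about half of pDCs responding to CL097. With virus, expect around two thirds in rhesus and roughly 15–60% in individual mangabeys, or less with some strains.
7. Sample cultures without brefeldin A at 2, 4, 8 and 18 hours for mRNA. At each time, fold induction = (IFN-α/reference in stimulated cells) ÷ (IFN-α/reference in unstimulated cells).
8. On the same draw, compare 2-, 4- and 8-hour blocks to confirm that your timing captures the shortest response.

Those last checks matter because the kinetics rest on limited bulk-cell evidence, and the effects of block time and processing delay are poorly quantified. Timing may not explain your whole gap.

Then model Ki-67 against the early-block percentage, and examine mRNA persistence separately. A weak response and a short response would lead your thesis to different conclusions.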